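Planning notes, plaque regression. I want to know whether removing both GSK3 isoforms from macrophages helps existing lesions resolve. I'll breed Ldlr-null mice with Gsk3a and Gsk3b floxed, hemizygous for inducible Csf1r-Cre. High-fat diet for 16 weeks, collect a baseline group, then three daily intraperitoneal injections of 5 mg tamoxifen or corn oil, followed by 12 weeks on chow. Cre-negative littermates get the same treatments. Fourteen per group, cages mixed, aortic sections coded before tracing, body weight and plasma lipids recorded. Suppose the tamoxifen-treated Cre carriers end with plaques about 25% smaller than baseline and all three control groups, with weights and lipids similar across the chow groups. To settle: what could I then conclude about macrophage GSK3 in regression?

The main thing to weigh is where the deletion happens. If Cre also removed both kinases from hepatocytes or muscle, altered metabolism could shrink plaques and macrophages would get the credit. That would need substantial recombination in those cells, however, and Csf1r drives expression chiefly in the myeloid lineage. The most obvious route from those tissues to a 25% smaller plaque is through plasma lipids or body weight, and yours are similar across the chow groups. I think this explanation is unlikely. The realistic spread is to monocytes, some dendritic cells and resident macrophages such as Kupffer cells, which affects the wording more than the finding.

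Tamoxifen itself could also affect lesions at this dose, but your treated Cre-negative littermates cover that, and the oil-treated carriers cover the transgene and any leaky deletion. What remains is toxicity from activated Cre. A three-day pulse would have to cause enough lasting macrophage loss to shrink lesions by a quarter 12 weeks later, which is possible but much less likely than an effect of removing two central kinases. Treated Cre carriers without floxed alleles would settle it if needed.

Your baseline group matters too. Ending below it shows that the lesions actually shrank, whereas a difference from the chow controls alone could have meant slower growth.

Provided you confirm loss of both isoforms in macrophages, you could reasonably conclude that deleting GSK3α and GSK3β in Csf1r-expressing cells, most plausibly macrophages and their precursors, promotes regression of established plaques by about 25% after a switch to chow, without an evident change in weight or plasma lipids. That supports macrophage GSK3 normally restraining regression. It would not tell you which isoform matters, or whether the plaques shrink through reduced recruitment, better clearance or loss of macrophages. Staining for macrophage content, necrotic core and collagen would show whether the smaller lesions also look more resolved.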